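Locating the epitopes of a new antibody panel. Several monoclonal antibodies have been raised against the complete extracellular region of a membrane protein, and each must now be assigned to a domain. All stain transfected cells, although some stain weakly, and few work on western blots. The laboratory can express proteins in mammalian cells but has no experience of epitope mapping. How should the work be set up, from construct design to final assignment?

Map the panel by flow cytometry on cells displaying domain deletions, then confirm with domain swaps. Poor blotting suggests conformational epitopes, so peptide arrays are unlikely to help.

- Choose boundaries from a structure or AlphaFold model, cutting within linkers. Delete domains successively from the membrane-distal end, keeping the signal peptide, membrane anchor and a common extracellular tag.
- Titrate each antibody on the full-length protein, starting around 10 µg/ml. Use a bright PE or APC secondary for weak antibodies.
- Stain live HEK293 cells 48 hours after transfection, avoiding trypsin. Include full-length, empty vector and isotype controls.
- Compare binding at matched surface tag levels, since low expression can make a weak antibody look negative. The secondary must not recognise the tag antibody.
- Confirm each candidate domain by displaying it alone or grafting it into a homologue that the antibody doesn't recognise. Swaps are also the best fallback when deletions fail to reach the surface.

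Assign a domain when removing it abolishes binding and supplying it restores binding. Loss alone may reflect misfolding, so use the other antibodies as folding controls. Test unresolved antibodies on adjacent domain pairs to catch junctional epitopes, then by competition with those already mapped.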